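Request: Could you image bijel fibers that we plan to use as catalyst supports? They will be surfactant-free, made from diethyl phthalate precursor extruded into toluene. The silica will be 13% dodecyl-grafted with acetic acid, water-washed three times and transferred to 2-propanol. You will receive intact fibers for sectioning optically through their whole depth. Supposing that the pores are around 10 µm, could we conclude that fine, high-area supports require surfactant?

Reply: Surface images can misrepresent a fiber's interior, but sections through the whole depth will take care of that. The difficulty is that you would be judging a method's limits from particles with a single processing history. What a surface experienced in one liquid may persist in the next, so an apparent limit of the material can really belong to its workup.

Here the history is acid grafting followed by washes that end near pH 3. Pores of 10 µm are just what that preparation gives. They would not show that surfactant is necessary, and you could end up adding it to your catalyst support for nothing. Nor would a suitable contact angle strengthen the argument, since it shifts only slightly across conditions that give very different networks.

To test the surfactant-free route fairly, bring the silica to pH 7–8 before it leaves water. The more ionized particles yield domains roughly a tenth the size. Why is unresolved, and electrostatic barriers to adsorption would suggest the reverse.

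Split your washed batch in two. Leave half alone, and take the other half to a measured pH of 8 with 0.1 M NaOH. Exchange both twice into 2-propanol, cast both at 16 wt% particles, and send them together. The adjusted half should show sub-micrometer pores, and it is the one on which to base your decision.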